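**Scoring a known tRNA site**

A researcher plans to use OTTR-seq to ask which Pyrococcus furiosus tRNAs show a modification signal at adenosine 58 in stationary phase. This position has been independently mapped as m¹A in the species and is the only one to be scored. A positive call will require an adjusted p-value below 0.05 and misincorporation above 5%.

Every position being scored is an adenosine. A blanket 5% cutoff becomes hazardous when an archaeal OTTR-seq survey includes G and C, which frequently exceed it and reach significance even where no modification is known. Such surveys call for a background check on each base, with 10% as an initial requirement for G and C. The requirement for A remains 5%, so separating the bases would change none of these calls. The researcher should score position 58 as planned, accepting significant signals above 5%.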